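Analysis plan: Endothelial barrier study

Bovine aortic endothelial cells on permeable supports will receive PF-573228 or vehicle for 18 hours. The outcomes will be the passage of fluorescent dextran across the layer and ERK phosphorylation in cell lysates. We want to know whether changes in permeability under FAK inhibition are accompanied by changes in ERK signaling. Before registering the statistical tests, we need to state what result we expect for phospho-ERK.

We will register a two-sided test, because phospho-ERK could rise as well as fall. An increase occurs in subconfluent human Caco-2 cells given 10 µM PF-573228 in serum, both after an hour and after a day. Laboratories working in other systems report increases, decreases or no change, so we will determine the direction in our endothelial cultures. Testing only for a decrease could miss a real response and lead us to reject an effective treatment.

Lysates will be collected at one hour and 18 hours, using the permeability assay's dose, cell density and serum. At each time, the ERK response will be calculated as (phospho-ERK / total ERK with drug) divided by (phospho-ERK / total ERK with vehicle).

The equivalent ratio for FAK-pY397 will be the sole criterion for FAK inhibition, and ERK will be interpreted only once that criterion is met. Cultures with lower pY397 and higher phospho-ERK will stay in the analysis. That pattern will trigger a concentration series and a repeat with a structurally unrelated FAK inhibitor.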